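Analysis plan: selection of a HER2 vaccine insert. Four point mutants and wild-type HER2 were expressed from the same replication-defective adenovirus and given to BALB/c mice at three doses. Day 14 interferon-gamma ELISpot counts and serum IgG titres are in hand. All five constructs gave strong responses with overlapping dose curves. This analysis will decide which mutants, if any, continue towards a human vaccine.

No mutant will be eliminated on these data alone. A potent adenovirus can conceal a better antigen throughout a titration, possibly because each transduced cell still makes ample protein.

The deciding comparison will use mRNA in lipid nanoparticles, given intramuscularly as prime and boost. A wild-type pilot, starting at 1.5 µg, will identify a dose giving responses above background but clearly below adenoviral levels.

Group size, provisionally ten, will be refined using n ≈ 16(s/log10 F)², where s is the standard deviation of log10 responses and F is the worthwhile gain, here twofold. We will increase it to allow for four comparisons.

Responses will be measured against wild-type HER2, with mutant-to-wild-type ratios and confidence intervals reported separately by platform. Mutants expected to act on antigen-presenting cells will also be compared in human dendritic cells, paired within six donors.

A mutant advances if it wins a sensitive comparison reproducibly, is no worse in adenovirus and still binds conformation-specific antibodies. It is dropped if the sensitive comparisons also exclude a twofold gain. Tumour protection and benefit in the final vector will be tested separately.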